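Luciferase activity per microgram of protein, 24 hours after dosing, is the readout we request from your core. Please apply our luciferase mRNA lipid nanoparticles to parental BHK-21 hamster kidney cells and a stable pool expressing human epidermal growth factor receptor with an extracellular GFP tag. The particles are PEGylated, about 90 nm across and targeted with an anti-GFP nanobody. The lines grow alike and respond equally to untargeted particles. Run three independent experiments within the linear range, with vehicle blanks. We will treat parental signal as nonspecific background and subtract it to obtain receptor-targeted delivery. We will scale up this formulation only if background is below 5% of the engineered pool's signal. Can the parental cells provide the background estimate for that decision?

The parental cells need to reproduce whatever signal the engineered pool would give without nanobody binding to GFP, so the question is where else the two lines could diverge between dosing and readout.

At the cell surface, recognition of native hamster receptor would put targeted delivery into the background. However, the nanobody binds GFP, which parental cells lack. Attaching it could also change particle stickiness or serum protein adsorption, but both lines receive the same targeted particles, so the parental signal includes those effects.

In the medium, the engineered pool could deplete particles, leaving fewer for nonspecific entry. Parental cells would then overestimate background, making the threshold harder to pass. Shed GFP-tagged receptor or poorly expressing cells would likewise tend to reduce targeted signal rather than produce a false pass.

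Once internalised, particles can be recycled, degraded or release their mRNA for translation. Receptor overexpression might change those processes, luciferase turnover or protein content, but similar growth and equal responses to untargeted particles argue against a meaningful net difference. Receptor-bound particles might take a different route, or stimulate extra uptake by clustering the receptor. Either effect depends on target binding, however, and so belongs in the receptor-dependent expression being measured.

At the readout, GFP fluorescence adds no signal because luminescence uses no excitation light. Vehicle blanks cover reagent and instrument background, and working within the linear range protects the ratio. Near the threshold, even a 20% error in the background estimate would shift the subtracted result by only about 1% of the engineered signal, while three independent experiments will show how consistently the ratio falls below 5%.

The parental cells are therefore a suitable background estimate for this decision. Proceed with the comparison, subtraction and scale-up criterion as planned.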